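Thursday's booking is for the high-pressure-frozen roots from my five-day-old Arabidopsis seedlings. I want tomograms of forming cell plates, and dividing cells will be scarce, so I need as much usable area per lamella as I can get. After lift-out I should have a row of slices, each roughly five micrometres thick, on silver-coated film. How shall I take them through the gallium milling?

Most people's first move would be to turn the current down and gently polish each front face, leaving the top uncovered. That tempts me too, but in these roots it leaves too much curtaining, and streaks along the milling direction could spoil my few cell plates. Simply coating the rough face isn't attractive either. That makes a layer with holes, which probably feed the streaking.

I'll try cap, polish and coat as one package, since together they give continuous platinum and only slight curtaining.

First I'll get the injector perpendicular to the grid and put organometallic platinum on the tops for 20 seconds. Next I'll bring the grid perpendicular to the ion beam and take a cleaning cross-section across each leading face at 30 kV and 1 nA, with z-depth set to 4 µm. Then I'll return to 10°, coat the faces for 60 seconds and thin. I won't start adjusting individual parts until I've tried the whole thing.

Perhaps the cap stops bumps on top from being carved into the face. Or perhaps a 1 nA polish and a good face coat would do the job anyway.

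Other labs' results are mixed, so the first grid will be my test. I'll use six slices from the same block. Three get their 1 nA polish straight away, then the whole grid gets capped, then the other three get the same polish. Coating and thinning stay identical. I'll ask someone to rename the cryo-TEM files before I score holes in the platinum and curtains.

If everything is similarly streaked, I'll turn to the face coat, contamination and the roots themselves. If everything is smooth, I'll pick the order with fewer stage moves. If the three capped first are cleaner, all my cell plate slices get capped first.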